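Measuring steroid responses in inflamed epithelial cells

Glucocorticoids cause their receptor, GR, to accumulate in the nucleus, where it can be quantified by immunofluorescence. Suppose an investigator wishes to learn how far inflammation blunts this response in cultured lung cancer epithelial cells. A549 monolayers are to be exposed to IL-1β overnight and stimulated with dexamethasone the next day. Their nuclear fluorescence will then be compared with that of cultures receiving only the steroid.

The cytokine must be present both before and during stimulation. Incubate the cells with 5 ng/mL IL-1β for 16 hours, then apply 10 nM dexamethasone together with 5 ng/mL IL-1β for one hour. Carry vehicle, steroid-only and cytokine-only cultures through the same medium changes, and calculate:

Relative nuclear GR = 100 × nuclear intensity of the test culture / nuclear intensity of the steroid-only culture.

A value near 70 is typical. It is natural to regard pretreatment as finished once the steroid is due and to replace the medium with dexamethasone alone. Doing so yields no clear inhibition, and an active cytokine appears inert. Simultaneous addition without pretreatment is likewise ineffective at producing a clear drop.

Cytoplasmic and total GR should also be measured, because IL-1β depletes the receptor and this may contribute to the lower nuclear value.

These expectations concern nuclear GR in A549 cells at the stated doses and times, and need checking for other cells or cytokines. Unless the question is whether inhibition outlasts the cytokine, include IL-1β in the challenge medium.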